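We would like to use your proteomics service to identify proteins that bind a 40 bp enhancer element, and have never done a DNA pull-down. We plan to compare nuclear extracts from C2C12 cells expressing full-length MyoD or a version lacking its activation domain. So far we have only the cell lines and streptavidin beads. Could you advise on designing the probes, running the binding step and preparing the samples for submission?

We'd suggest comparing your enhancer with a mutant probe in both extracts, with four biological replicates each, making 16 samples. Order HPLC-purified oligos with 5′ biotin-TEG on one strand, and anneal with a slight excess of the unlabelled strand. Keep the native site spacing, which can affect partner recruitment. Mutate any E-boxes to test MyoD dependence, or scramble the sequence to find all specific binders.

Harvest both lines at the same early stage, since they may differentiate differently. Check MyoD levels by blot, remembering that C2C12 cells make their own. Extract nuclei in 420 mM NaCl, then dilute to 150 mM in 20 mM HEPES pH 7.9, 10% glycerol, 1 mM DTT and 0.1% NP-40 with protease and phosphatase inhibitors, and spin.

Load about 100 pmol of probe onto 25 µl of magnetic streptavidin beads, capacity permitting, and wash. Add 500 µg of extract preincubated with 10 µg of poly(dI-dC), and rotate for 90 minutes at 4 °C. Wash three times in binding buffer and three times in detergent-free PBS, changing tubes for the last wash.

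Pilot this by blotting for MyoD, and titrate the competitor if both probes bind equally. Also blot the whole reaction before and after binding, since a truncation can degrade in extract and seem to lose partners. If it fades, try 20 µg/ml MG132 in all extraction and binding buffers, as standard cocktails inhibit the proteasome poorly.

For submission, remove the liquid, freeze the beads and send them on dry ice for on-bead digestion. Avoid BSA blocking, which swamps the spectra, and confirm your bead type with us before scaling up.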